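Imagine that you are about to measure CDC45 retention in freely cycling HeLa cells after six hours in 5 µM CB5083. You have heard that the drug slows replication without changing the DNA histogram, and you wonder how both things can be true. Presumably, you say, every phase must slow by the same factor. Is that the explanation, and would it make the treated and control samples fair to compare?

It may be the explanation. If all the traffic on a ring road halves its speed, an aerial photograph looks the same. But blocking mainly DNA synthesis and entry into mitosis could preserve the picture too, and which account is right remains unsettled.

What the cells do is clear. They make less DNA, they take far longer over S phase, and their histogram looks normal. Under either account, your samples differ in more than unloading, and stalled forks probably hold part of the CDC45.

So mark some cars and watch them travel. Give 10 µM EdU for twenty minutes, wash it away, and then add inhibitor or vehicle. Take cells immediately, at six hours, and at about eight, when the controls finish replicating. Among labeled cells that haven't divided, take the mean DNA signal, subtract the G1 peak, and divide by the distance between the G1 and G2 peaks. You will see controls approach one while treated cells trail in early to mid S. Compare those gains from time zero before you assign a cause to the CDC45.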